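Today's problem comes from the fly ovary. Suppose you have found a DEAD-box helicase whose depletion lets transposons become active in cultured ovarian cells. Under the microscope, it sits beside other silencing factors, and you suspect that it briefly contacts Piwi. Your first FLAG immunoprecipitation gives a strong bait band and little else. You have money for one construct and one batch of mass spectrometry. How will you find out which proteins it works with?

Spend that money on full-length wild type. You may be tempted by the motif II glutamate-to-glutamine mutation, because it traps Vasa complexes. But in another helicase, the same change can weaken partner binding, even though the enzyme barely hydrolyzes ATP and still grips RNA. Neither property proves that it traps proteins.

These enzymes let go during ATP turnover, and turnover requires magnesium. So allow the complexes to assemble normally, then try stopping them as you break the cells.

Lyse in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP, and make sure your beads tolerate the reductant. Bind for one hour at 4°C, then wash three times in that same buffer.

Before you book the mass spectrometer, do this on a small scale in three ways. One tube gets EDTA, another gets 5 mM magnesium acetate instead, and the third gets magnesium plus ATP or its nonhydrolyzable analog AMP-PNP. You need the third because some partners bind only with nucleotide, while others are driven off by it. Include untagged cells for each condition.

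Blot for Piwi, divide its signal by recovered bait, and see which buffer gives the best enrichment over the untagged control. If you had no candidate, you would compare bait-specific bands by silver staining. For the discovery run, submit samples both with and without nucleotide. Adopt a mutant later only if it beats wild type in this test.

EDTA may lengthen your list, but extra hits can be nonspecific. Confirm them by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. Support for chelation covers very few helicases, which is why your pilot matters. Finally, avoid it for complexes that need divalent metals, such as ribosomes, and restore magnesium before measuring activity.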